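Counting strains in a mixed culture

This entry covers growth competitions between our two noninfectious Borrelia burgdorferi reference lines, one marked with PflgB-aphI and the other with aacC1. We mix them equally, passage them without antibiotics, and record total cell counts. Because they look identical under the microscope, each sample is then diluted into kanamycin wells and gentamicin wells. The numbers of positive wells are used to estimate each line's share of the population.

It is customary to count growth in 40 µg/mL gentamicin as aacC1 cells, but this can overstate their share. PflgB-aphI can roughly quadruple the gentamicin minimum inhibitory concentration (MIC), from 20 to 80 µg/mL, so both lines may grow.

1. Before mixing, titrate each line and an unmarked control in duplicate twofold gentamicin dilutions. The figures above have narrow support and may differ in our stocks.
2. Combine 100 µL each of double-strength drug and culture at 20,000 cells/mL, so that inocula match. Incubate at 34°C in 5% CO2.
3. Check at least five dark-field views after four or more days, then color several days later to catch slow growth. The lowest concentration staying red without motility is the MIC.
4. Count using at least 80 µg/mL gentamicin, at or above the aphI line's MIC and well below its competitor's, so that only one grows. Keep kanamycin wells at 200 µg/mL.
5. Include aphI-only gentamicin wells at the highest density used, to expose breakthrough.

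The same minimum and advance check apply when transforming aacC1 into the aphI line.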